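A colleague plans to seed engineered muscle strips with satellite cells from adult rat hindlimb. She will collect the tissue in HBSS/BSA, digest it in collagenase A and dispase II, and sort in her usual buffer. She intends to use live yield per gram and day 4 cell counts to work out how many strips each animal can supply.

This plan may sacrifice usable cells. In adult mice, dissociation triggers p38 and JNK, and isolation with SB202190 plus SP600125 raises yield, survival and expansion. Rats need their own check. She should divide tissue from several animals between matched DMSO and 10 µM SB202190 with 2.5 µM SP600125, maintained from digestion through sorting and reduced tenfold for harvest and washes. Substitute inhibitors might not work alike. With digestion and gates identical, she should compare yield and the drug-free growth of equal cell numbers, then adopt the pair if it reliably comes out ahead.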